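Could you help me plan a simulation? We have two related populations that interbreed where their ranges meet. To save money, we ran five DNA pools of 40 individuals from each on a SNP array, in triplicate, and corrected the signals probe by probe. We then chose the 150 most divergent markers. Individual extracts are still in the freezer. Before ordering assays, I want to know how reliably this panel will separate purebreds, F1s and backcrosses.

Start with those extracts. Even corrected pools can exaggerate divergence, because noise adds to Fst and rare shared alleles may read as absent. Simulating directly from them would flatter your panel, and holdout pools would share the bias.

1. Individually genotype the members of some pools, preferably ones unused in probe calibration. Calculate Fst against the same comparison population both ways, genome-wide and for the panel. The difference is your inflation.
2. Replace pooled frequencies of 0 and 1 with ε and 1 − ε. Start at 0.025, then tune ε to the true frequencies of alleles your pools missed.
3. For each frequency f in both populations, draw from Beta(kf, k(1 − f)) with k = 200. Keep the first draw closer than f to the other population's frequency.
4. Confirm that simulated parental panel Fst falls by at least the measured inflation, lowering k if necessary, then simulate hybrids.
5. Check selection bias by repeating with populations uninvolved in choosing markers.

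This conservative heuristic has been evaluated only with simulated hybrids, so don't present the adjusted frequencies as unbiased.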